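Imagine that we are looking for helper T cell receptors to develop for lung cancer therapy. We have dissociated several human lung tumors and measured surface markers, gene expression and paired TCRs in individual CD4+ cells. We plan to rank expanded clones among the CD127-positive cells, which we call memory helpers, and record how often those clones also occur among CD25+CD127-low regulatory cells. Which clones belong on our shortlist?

Before ranking anything, look at CD25 on those CD127-positive cells. In breast tumors, cells carrying both markers can resemble activated Tregs and share many clones with them. If that holds here, your best helper clone could consist entirely of Treg-like cells, and you would also overstate sharing between lineages.

The breast evidence is slim, and lung must be checked in its own right. So make three groups: CD25-negative, CD25+CD127-low and CD25+CD127+. Within each tumor, ask whether the double-positive cells express FOXP3, CCR8, LAYN and CTLA4 as the Tregs do, or lack that program and favor CD40LG, TCF7 and ANXA1. Look cell by cell, because an average cannot distinguish a mixture from an intermediate state.

Now give every clone three counts, and calculate all three pairwise overlaps for each patient. Rank helper candidates by their expansion among cells confirmed as conventional. Keep the Treg-like double-positive cells visible in their own column. They may be intermediates, although these measurements prove neither conversion nor suppression.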